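An ecologist would naturally assume that a forest score of forty means forty percent forest. But when that score merges several maps, it may just mean that they disagree. Species from confusing landscapes then appear to avoid habitats that they may happily occupy.

A food scientist might be equally sure that a softer gel has a weaker protein network. Yet heating a thick legume paste enlarges its bubbles, and those probably soften the gel by themselves. Both people have a number with two ingredients, and are interpreting only one.

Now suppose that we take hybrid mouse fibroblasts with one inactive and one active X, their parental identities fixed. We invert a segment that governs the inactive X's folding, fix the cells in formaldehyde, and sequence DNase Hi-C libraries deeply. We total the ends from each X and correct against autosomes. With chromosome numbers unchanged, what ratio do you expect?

Notice that we are counting two things of unlike shape with a shape-sensitive method, so equal amounts need not give equal totals. Copy number is our forest cover or network strength, and folding is probably our map disagreement or bubbles. Those examples cannot tell you the direction. You have to know that pairs within chromosomes favour the inactive X. Expect a ratio above 1, perhaps 1.2, which looks just like an extra copy in every fifth cell.

Could we divide by the unedited parent? Not reliably, because its inflation can be smaller. Instead, count only trans pairs, those connecting different chromosomes. Throw out pairs connecting the two Xs, and call each end from its own variants. Then divide the inactive-to-active ratio by the matching parental ratio across balanced autosomes. That estimate should sit close to 1.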